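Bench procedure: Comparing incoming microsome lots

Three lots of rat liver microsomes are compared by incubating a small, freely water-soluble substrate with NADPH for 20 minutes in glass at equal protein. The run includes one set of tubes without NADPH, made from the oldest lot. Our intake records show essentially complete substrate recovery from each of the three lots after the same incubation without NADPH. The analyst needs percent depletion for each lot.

Use the single control for all three lots.

1. Cite the intake records in your worksheet. Sharing a control misleads when preparations lose different amounts without metabolism, as can happen with hydrophobic drugs. This soluble substrate is recovered fully from every lot, so the baselines are interchangeable.
2. Calculate percent depletion as 100 × (parent in the shared control − parent with NADPH) / starting parent, which isolates the NADPH-dependent loss.
3. Report each value with its replicate scatter, because differences within that scatter are unresolved. The comparison needs no additional control tubes.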